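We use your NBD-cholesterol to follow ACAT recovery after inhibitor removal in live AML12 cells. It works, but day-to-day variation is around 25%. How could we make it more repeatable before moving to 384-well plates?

I'd look first at probe delivery, because NBD-cholesterol aggregates and sticks to plastic. Use dark, single-use stock aliquots and dilute into warm medium with a fixed BSA concentration, keeping the mixing and waiting times identical. About 1 µg/mL is a usual starting point. I'm not the supplier, so ask them about lot differences.

Cell state comes next, since AML12 droplet content shifts with confluence and feeding. Fix the seeding density, passage range, serum lot, supplements and time since feeding. Then standardize the washout with three warm BSA-containing washes, vehicle included.

Fix the inhibitor exposure and wash-to-read times too, and take a time course at 37°C rather than a single endpoint. Cholesterol builds up around blocked ACAT and drives a burst of esterification after washout, which may distort even early NBD slopes. If you need recovery of the enzyme itself, check a few time points using CHAPS lysates in mixed micelles with excess cholesterol, including unwashed cells to confirm that inhibition survives the preparation.

Put vehicle and continuous-inhibitor wells on every plate and express recovery between them, because free probe fluoresces too. If you can image, measure droplet intensity per cell with fixed exposures and minimal illumination.

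To find the main culprit, test two independent probe preparations on two separately seeded cultures in one session. Try normalizing your old runs as well, as that alone may remove much of the variation.

In 384-well plates, fill the edge wells with buffer, check residual wash volume, and run control plates on three days, aiming for a CV below 15% and Z′ above 0.5. If the window stays narrow, confirm ester formation by extraction and TLC before scaling up.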